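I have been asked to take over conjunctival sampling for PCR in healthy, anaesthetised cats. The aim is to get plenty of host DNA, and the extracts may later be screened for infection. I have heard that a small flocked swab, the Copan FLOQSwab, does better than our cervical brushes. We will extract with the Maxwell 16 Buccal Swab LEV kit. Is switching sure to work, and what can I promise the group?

Yes, I can promise more host DNA on average. In cats like ours, this swab gives roughly five to six times what a cervical brush does, which is about 2.5 qPCR cycles. My instinct that bristles must bring back more material would have thrown that away.

I cannot promise a gain in every cat, since in some the devices come out about level. Nor should I judge the switch by comparing one cat's swab with another cat's brush, because cycle thresholds spread over about seven cycles between animals. I also won't say that softness is the reason, or that any soft swab would do, as size and construction differ too.

The later screening is a separate matter. Flocked swabs do pick up chlamydial infection in cats with conjunctivitis, but showing that they find more cases than brushes would take a comparison in infected animals.

I will order the FLOQSwabs, freeze the samples dry at −20 °C, elute into 50 µL, and justify the change on DNA yield.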